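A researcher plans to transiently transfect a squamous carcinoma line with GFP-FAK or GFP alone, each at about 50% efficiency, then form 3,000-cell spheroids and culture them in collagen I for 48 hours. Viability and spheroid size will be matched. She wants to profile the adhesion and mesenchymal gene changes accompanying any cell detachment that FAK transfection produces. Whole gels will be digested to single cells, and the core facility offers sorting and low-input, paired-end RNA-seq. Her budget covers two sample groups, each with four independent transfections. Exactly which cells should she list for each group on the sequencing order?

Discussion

With half the cells transfected, the tempting order is GFP-positive cells from each condition. That works if fluorescence at harvest selects comparable populations and includes the cells that detach, so both assumptions need examining.

Recovery from transfection, spheroid formation and 48 hours in collagen put harvest around four days after plasmid delivery. Dividing cells dilute the plasmid throughout. Free GFP is bright and stable, whereas the large FAK fusion is usually dimmer and subject to FAK turnover. Equal starting efficiencies can therefore end as unequal positive fractions. A green gate risks selecting the slowest dividers or highest expressers in the FAK arm, while discarding cells that responded and then faded.

Meanwhile, transfected and untransfected cells spend days in contact. FAK-expressing cells can alter junctional tension, secrete signals and remodel collagen, so their neighbours may loosen and leave. Nothing stated establishes that the detaching cells will be green. Her question covers any detachment the transfection produces, and sorting on GFP could remove the very cells involved. Comparing positive with negative cells within FAK spheroids would likewise treat possible responders as controls.

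Keeping everything has a cost in dilution. A twofold increase confined to half the cells appears as 1.5-fold, and changes in a small detached minority could be missed with four replicates. However, GFP sorting enriches for retained expression and offers no assurance of enriching detachment. Digestion stress matters less because both arms undergo it, and matched size and viability limit differences from hypoxia or death.

She should list group one as all live single cells from whole GFP-FAK spheroid gels, and group two as all live single cells from whole GFP-only spheroid gels, with four independent transfections each. The order should explicitly say that GFP-positive and GFP-negative cells are collected together, with no GFP gate. This is very likely the best match to her question within two groups, although the resulting profile will describe the whole culture without identifying which cells changed.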